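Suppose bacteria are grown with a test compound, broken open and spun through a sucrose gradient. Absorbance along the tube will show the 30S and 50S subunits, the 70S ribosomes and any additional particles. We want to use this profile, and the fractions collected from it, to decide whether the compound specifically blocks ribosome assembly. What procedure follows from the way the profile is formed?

A particle's travel depends on its mass, shape and density. An unfinished large subunit moves more slowly than a finished one and can appear near 40S. Anything else that sediments at that rate and absorbs at 260 nm appears there too, so position gives neither identity nor cause.

This matters in practice. Vancomycin acts on the cell wall, yet at twice its minimum inhibitory concentration (MIC) it gives E. coli a particle near 40S after about one untreated doubling in LB at 15°C. The particle is unidentified, and other conditions have to be checked individually.

It follows that comparison with vehicle shows only that treatment changed something. To assess specificity, also run a cell-wall inhibitor and a translation inhibitor. Measure MICs and doubling time at your working temperature so that you can match MIC multiples and exposures.

A late profile includes both immediate and indirect effects, while absorbance includes both old and new RNA. Therefore add [14C]-uridine with the drug, and measure radioactivity and A260 early and at about one doubling. A peak shared with the cell-wall control cannot show specificity by position at that time. Earlier samples may separate the two, so try those first.

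An unfinished subunit should also have unfinished contents. Use primer extension to measure unprocessed rRNA against matching vehicle fractions, since normal fractions contain some too. Use mass spectrometry to look for DeaD and a deficit of late-binding proteins.

A productive precursor should then finish assembling once released. Label, for three hours at 15°C, wash out the drug, and chase with a 1000-fold excess of unlabeled uridine beside a vehicle chase. Look for conversion to 50S and 70S. A peak that stays could still be a dead-end intermediate. Neither contents nor fate is yet known to distinguish vancomycin's particle.

Finally, translation inhibitors also create abnormal particles, so verify that bulk translation, cell-free translation and ribosomal protein synthesis continue. Accept a specific assembly block only when those results, the timed controls, the contents and the chase all agree.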